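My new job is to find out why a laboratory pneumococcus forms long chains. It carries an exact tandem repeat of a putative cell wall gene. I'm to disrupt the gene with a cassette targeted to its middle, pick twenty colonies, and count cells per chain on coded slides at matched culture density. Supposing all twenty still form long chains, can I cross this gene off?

Biased scoring is the obvious worry, but coding the slides takes care of that. What bothers me is that I'd be counting twenty colonies as tests of two targets without knowing how they divide. Repetition only covers the alternatives that actually get sampled. If every insertion sits in the first copy and chaining depends on the second, I'll see twenty convincing negatives and discard the right gene.

Matching sequence doesn't promise an even split. Knockout recovery from a tandem pair can be wholly one-sided, possibly sparing the very copy behind the phenotype. Nobody knows why, or how common this is.

So I'll use a dozen separate transformations, to avoid siblings, and locate each insertion before making slides. A primer past the insertion site, paired with one outside the repeat, reads copy one. Paired with a junction primer, it reads copy two. I must also verify that the repeat is still there.

If one class is absent, I'll record that copy as untested. For a missing second copy, I'll compare promoterless, native-promoter and junction-plus-promoter reporters, checking their growth, and keep the gene on my list until I can disrupt that copy too.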